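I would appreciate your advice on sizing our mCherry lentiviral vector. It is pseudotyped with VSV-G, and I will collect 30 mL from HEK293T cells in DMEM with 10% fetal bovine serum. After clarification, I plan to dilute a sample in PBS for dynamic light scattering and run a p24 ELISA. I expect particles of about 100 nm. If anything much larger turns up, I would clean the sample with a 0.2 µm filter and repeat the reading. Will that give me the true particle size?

It would give you the size of whatever gets through. Expect a peak near 400-500 nm, because this vector forms clusters that persist when serum protein is scarce relative to virus. Dilution in PBS does not disperse them, and your filter would remove them along with about half the p24. Size the sample unfiltered and use serum to identify the peak.

First, prefilter some calcium-free PBS. Mix 100 µL of harvest with 900 µL of it. In a second tube, dilute 100 µL of harvest to 1 mL with PBS and enough fetal bovine serum to reach 10% v/v. Do not economize with a twofold dilution, which only reduces the peak. Make a blank for each tube using virus-free medium.

Second, keep the pH below 7.4 and read all four promptly, with attenuation and measurement position fixed. Serum-containing medium that turns alkaline develops a calcium-dependent peak near 200 nm within hours, replacing the ones you want to see.

Third, filter all four at 0.2 µm and read them again. Subtract the matching blank intensity each time, since serum scatters too. The large peak should be essentially gone from the serum tube even before filtration, and its signal above the blank should survive the filter.

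Fourth, compare p24 values only within the same diluent, which affects the reading. Keep the serum treatment to these aliquots unless you need filtered vector, because harvest diluted with serum transduces HEK293T cells severalfold less than harvest diluted without it.

If the peak resists serum, dilute further at 10% serum, then try pull-down with anti-VSV-G antibody and protein A/G beads, with a beads-only control. If it disperses and the signal survives, report the unfiltered distribution and assign its large peak to clustered vector.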